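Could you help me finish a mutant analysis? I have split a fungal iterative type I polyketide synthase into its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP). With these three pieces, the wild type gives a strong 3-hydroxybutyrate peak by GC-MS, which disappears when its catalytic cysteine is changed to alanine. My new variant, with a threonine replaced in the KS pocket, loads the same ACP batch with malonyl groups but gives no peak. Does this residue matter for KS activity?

It very probably does, and a standard comparison with the wild type is all you need.

An ACP removed from its parent protein sometimes accepts substrate but cannot support condensation, even with a healthy KS. When that possibility is open, one tests *E. coli* holo-ACP beside it. Your wild-type peak closes it, because this very carrier already supports KS-dependent product formation with separated domains. Keep your own ACP and proceed as follows.

1. Purify fresh wild type and variant together. Compare their gel filtration profiles and melting curves, since poor folding could explain the loss.
2. Measure the ACP's holo content by mass spectrometry and use one batch throughout. Check acetyl priming of each KS as well, to distinguish a priming defect from a later one.
3. For each enzyme, prepare replicate 50 µL reactions containing 5 µM KS-AT, 100 µM ACP, 5 µM KR, 4 mM NADPH, 50 µM acetyl-CoA and 50 µM malonyl-CoA. Buffer them with 50 mM phosphate at pH 7.5, containing 1 mM DTT and 10% glycerol.
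4. Alongside them, run your cysteine mutant, a tube lacking KS-AT and cerulenin-treated wild type to define the background. Give everything three hours at room temperature.
5. Bring the samples to 0.35 M KOH and hold them at 65 °C for 20 minutes. After acidification, extract into ethyl acetate, dry, silylate and measure 3-hydroxybutyrate against a standard.
6. Assay dilutions of the wild type to learn how little activity you could have detected.

If the variant is folded and stays at background, conclude that the substitution impairs the KS. Failure to prime points to acyl transfer onto the cysteine, whereas normal priming points to a later step. Report the activity as below your detection limit, and avoid presenting this endpoint as a native rate.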